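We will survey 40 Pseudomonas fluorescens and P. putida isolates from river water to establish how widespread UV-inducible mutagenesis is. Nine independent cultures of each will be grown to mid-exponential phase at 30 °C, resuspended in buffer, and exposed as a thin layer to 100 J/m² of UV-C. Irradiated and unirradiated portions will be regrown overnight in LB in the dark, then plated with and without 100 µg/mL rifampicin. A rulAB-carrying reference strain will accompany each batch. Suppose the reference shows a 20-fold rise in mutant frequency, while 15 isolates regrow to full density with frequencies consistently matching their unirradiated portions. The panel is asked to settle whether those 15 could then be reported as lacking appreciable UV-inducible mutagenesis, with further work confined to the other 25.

The reference's 20-fold rise tells me that the lamp, regrowth and selection work. Darkness prevents photoreactivation, overnight growth allows resistance to be expressed, and nine cultures protect against chance jackpots. Intrinsic rifampicin resistance could mask induction, but would be obvious on the unirradiated plates.

What I cannot tell is how many cells survived. A dose of 100 J/m² is substantial for pseudomonads, and wild isolates can differ in survival by orders of magnitude. The reference carries a damage tolerance system, so it cannot vouch for the others. Full density does not help either, because a few thousand survivors can fill a culture overnight.

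Could heavy killing really hide induction? Suppose, for illustration, that 10⁸ cells are exposed and one in 10⁴ survives. Even at an induced frequency of one mutant per million survivors, those 10⁴ cells have only a 1% chance of including a mutant, and all nine cultures would contain none about nine times in ten. Regrowth would then generate spontaneous mutants, giving frequencies near those of the controls. So consistent matching does not rescue the negative reading, since a highly mutable but UV-sensitive isolate could produce it too. Some of the 15 may truly lack the response, but these measurements cannot say which, and dropping them risks biasing the prevalence estimate toward UV-tolerant strains.

I am confident that the 15 should not yet be reported as lacking UV-inducible mutagenesis or set aside. I would record them as unresolved and retest them over a series of lower doses alongside the original one, with viable counts taken immediately after exposure. I would call an isolate negative only if it shows no rise at a dose that causes measurable killing yet leaves enough survivors for a modest induction to yield several mutants per culture.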